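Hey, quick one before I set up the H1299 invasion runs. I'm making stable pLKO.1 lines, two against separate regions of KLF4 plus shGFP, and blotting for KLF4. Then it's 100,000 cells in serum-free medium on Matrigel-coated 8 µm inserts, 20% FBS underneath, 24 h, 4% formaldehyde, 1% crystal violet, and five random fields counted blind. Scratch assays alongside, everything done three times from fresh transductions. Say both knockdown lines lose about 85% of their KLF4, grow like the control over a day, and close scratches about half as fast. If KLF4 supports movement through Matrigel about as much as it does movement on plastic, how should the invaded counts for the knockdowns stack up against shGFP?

I'm picturing a knockdown cell being detached, washed and dropped onto Matrigel without serum. It settles, attaches over a few hours, senses serum from below and works towards a pore. Its integrated hairpin keeps being expressed, so KLF4 stays low throughout. Might it simply die or divide less? Halving the count that way would take a large deficit within 24 hours. Growth matches the control, H1299 cells tolerate a day of low serum, and FBS diffuses upwards, so I doubt it.

Could the cell be slow because its hairpin silences something else? With one hairpin, I'd take that seriously. Here, two different sequences would each need an unintended target that slows movement by the same amount. Their matching knockdown and scratch results make KLF4 loss much the likelier cause.

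I'd therefore expect both knockdowns to give roughly half as many invaded cells per field as shGFP, so about 100 if the control gives 200, with the two lines close to each other. That assumes the usual swabbing of the upper face, so only cells that crossed are counted. It would fit KLF4 supporting movement in both settings, without showing a separate effect on matrix degradation.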